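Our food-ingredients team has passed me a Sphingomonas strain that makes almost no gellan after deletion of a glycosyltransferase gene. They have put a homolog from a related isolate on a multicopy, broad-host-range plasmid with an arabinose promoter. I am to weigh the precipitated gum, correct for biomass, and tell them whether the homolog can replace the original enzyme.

Normally I would induce fully and weigh the gum, but excess transferase can suppress polymer, making a working substitute seem inactive. Leakage alone might be sufficient. The limited evidence comes from another organism, and this vector may leak less, so I need both conditions.

I will assay mutant and parent, carrying homolog or empty plasmid, at zero and 0.2% arabinose on a carbon source other than glucose. I will read the uninduced weights first, since reliable recovery there demonstrates replacement. If the induced homolog cuts the parent's gum or slows its growth, failure under induction settles nothing.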